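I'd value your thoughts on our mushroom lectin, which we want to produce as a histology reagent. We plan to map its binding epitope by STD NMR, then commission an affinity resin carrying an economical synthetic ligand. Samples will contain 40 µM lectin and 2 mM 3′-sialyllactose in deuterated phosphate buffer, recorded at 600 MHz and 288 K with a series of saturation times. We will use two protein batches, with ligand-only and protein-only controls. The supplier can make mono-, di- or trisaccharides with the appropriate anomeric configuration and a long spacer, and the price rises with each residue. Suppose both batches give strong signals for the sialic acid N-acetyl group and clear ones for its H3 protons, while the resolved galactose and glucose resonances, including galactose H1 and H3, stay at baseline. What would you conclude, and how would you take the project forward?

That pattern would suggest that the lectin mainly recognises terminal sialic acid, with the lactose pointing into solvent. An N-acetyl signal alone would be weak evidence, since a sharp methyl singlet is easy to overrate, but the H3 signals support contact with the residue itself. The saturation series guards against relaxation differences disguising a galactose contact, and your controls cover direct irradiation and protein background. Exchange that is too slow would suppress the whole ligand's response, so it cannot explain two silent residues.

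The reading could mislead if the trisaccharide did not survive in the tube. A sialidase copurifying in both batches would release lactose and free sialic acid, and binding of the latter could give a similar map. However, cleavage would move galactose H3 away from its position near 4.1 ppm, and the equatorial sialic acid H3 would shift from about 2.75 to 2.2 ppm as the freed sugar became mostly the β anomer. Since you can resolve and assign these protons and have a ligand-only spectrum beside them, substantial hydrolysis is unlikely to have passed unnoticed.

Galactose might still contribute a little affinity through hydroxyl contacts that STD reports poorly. How much could such an unseen contact matter? Lectins often bind small sugars with millimolar dissociation constants, and a hydrogen bond or two can be worth a factor of ten. For illustration, moving from 5 to 50 mM would cut occupancy at 2 mM from about 29% to 4%. Baseline signals at H1 and H3 cannot exclude that, because they sample only two positions, while much of the ring is hidden by overlap. I would conclude that sialic acid touches the protein and that the need for galactose is unresolved.

The next step is a small matched panel of 3′-sialyllactose, 6′-sialyllactose and methyl α-sialoside, using your existing STD conditions. If all three bind, sialic acid suffices, and I would order the monosaccharide once competition against the parent shows no large loss of affinity. If the sialoside gives no detectable binding, I would keep galactose in the resin ligand, and a silent 6′ isomer would suggest that the 2,3 linkage matters too. Place the order after those results.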